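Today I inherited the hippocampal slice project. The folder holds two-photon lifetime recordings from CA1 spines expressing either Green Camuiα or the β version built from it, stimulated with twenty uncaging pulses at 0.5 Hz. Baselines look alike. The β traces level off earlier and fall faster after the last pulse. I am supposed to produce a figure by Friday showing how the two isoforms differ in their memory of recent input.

My first thought was that decay constants are safe because they ignore signal scale. But they do depend on subunits phosphorylating their neighbours, and nothing in this folder shows that our β construct forms proper holoenzymes. Doubly tagged β appears to assemble poorly in cell-line lysate, although α tolerates the design. That could explain both the early plateau and the fast fall. Native subunits might partly rescue it in slices, so I cannot assume either answer.

Sizing comes first. I will express both sensors and singly tagged references separately in HEK293 cells for two days, then follow GFP fluorescence as the cleared lysates run through Superose 6. I need the fraction eluting later than each reference, a denaturing gel to exclude cleavage, and correlation spectroscopy against a monomer.

Next I will see whether β decays any slower than its T287A mutant. If assembly is poor, I will add untagged β or change linkers, then resize and reimage. Friday's legend will say that the sensors differ and that assembly is a possible cause.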